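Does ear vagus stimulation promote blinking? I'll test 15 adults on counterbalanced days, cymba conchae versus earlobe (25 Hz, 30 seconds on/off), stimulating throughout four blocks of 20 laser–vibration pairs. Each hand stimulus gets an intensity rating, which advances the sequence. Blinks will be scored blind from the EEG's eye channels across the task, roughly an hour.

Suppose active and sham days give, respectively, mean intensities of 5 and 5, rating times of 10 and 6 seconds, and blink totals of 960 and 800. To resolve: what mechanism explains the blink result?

Your blink totals depend on both blink rate and recording time, and your participants control the time through their ratings. Eighty pairs with each stimulus rated gives 160 ratings. At four extra seconds each, the active session runs 640 seconds longer, or nearly 11 minutes.

Is that enough to matter? You have 20% more blinks to explain. At an ordinary rate of roughly 15 per minute, those extra minutes supply 160 blinks, which is your entire difference. Sessions of about 53 and 64 minutes would give identical rates, and both fit your rough hour. Equal intensity ratings argue against stronger perceived hand stimuli, but they don't equalize observation time or the amount of ear stimulation delivered.

The likeliest explanation is that people blinked at about the same rate for longer, so these totals call for no vagal blink mechanism. Divide each person's count by their usable recording time and compare the paired rates. Also compare fixed windows around the hand stimuli, since blinking can differ while people rate, and use fixed trial timing if you can still change the design. The effect left to explain is the slower rating on active days.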